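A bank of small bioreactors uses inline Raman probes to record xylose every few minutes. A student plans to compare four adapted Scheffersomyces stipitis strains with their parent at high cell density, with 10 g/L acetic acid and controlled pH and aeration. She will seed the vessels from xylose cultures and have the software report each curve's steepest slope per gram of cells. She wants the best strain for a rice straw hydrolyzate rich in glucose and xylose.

Seeding from xylose and taking the steepest slope is conventional, but both choices discard the delay in switching from glucose, which may be the very trait that adaptation improved.

**1. How should she change the runs?**

She should seed each strain, including the parent, from both glucose and xylose cultures that are otherwise alike. Cells should be taken at a matched stage with sugar still present, washed and used promptly. Even continuous monitoring cannot record a transition that the cells never undergo in the vessel.

**2. What should replace the steepest slope?**

She should use q = (starting xylose − xylose at time t) / (t × mean biomass concentration). The clock starts at seeding, and t is the same for all vessels and precedes any xylose exhaustion. A ratio of glucose-grown to xylose-grown q near one means that switching costs little.

**3. Which strain should she choose if the two seed types give different winners?**

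She should favor the glucose-grown winner, because glucose goes first in her hydrolyzate. Such reversals are not widely established, so she should test the strain × seed sugar interaction with replicate runs and confirm her choice in the real feed.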